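Read quickly, a steady fall in dissolved carbon says that sewage microbes are devouring a test polymer. Yet carbon can leave the water unmetabolised, probably as fragments clinging to sludge or glass. Oxygen consumption gives a more direct account of what the microbes use.

A falling drug concentration in an enzyme incubation is similarly ambiguous. Hydrophobic drugs can be lost without any metabolism, and why some preparations lose more is unknown. Metabolite measurements show actual conversion. The cases share an accounting error, whatever their mechanisms: several contributions are booked under one name.

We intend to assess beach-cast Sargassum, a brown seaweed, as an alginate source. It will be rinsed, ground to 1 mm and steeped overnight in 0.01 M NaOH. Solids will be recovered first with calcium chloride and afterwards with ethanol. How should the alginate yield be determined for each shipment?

Precipitation also pools everything that responds to it, so the total exceeds any one component, especially a minor one. The calcium pellet answers to the lost carbon or drug, and its sugars to the oxygen or metabolites. Weight alone could make a poor shipment look valuable.

In sugar kelp, pellets from such mild extraction can be mostly non-alginate, with more fucose than mannuronic acid, overstating yield possibly tenfold or more. That evidence is limited, and for Sargassum it is only grounds for suspicion. This procedure should settle it:

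1. Record dry masses of the seaweed and both washed precipitates, because alginate may escape calcium.
2. Hydrolyse portions in 72% sulfuric acid for an hour at 30 °C, then in 4% for an hour at 121 °C. Include a known alginate.
3. Measure fucose, mannuronic acid and guluronic acid, and label each fraction accordingly.
4. Multiply the summed, recovery-corrected uronic acid fractions by 0.907 and by precipitate mass, then express this as a percentage of dry seaweed.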